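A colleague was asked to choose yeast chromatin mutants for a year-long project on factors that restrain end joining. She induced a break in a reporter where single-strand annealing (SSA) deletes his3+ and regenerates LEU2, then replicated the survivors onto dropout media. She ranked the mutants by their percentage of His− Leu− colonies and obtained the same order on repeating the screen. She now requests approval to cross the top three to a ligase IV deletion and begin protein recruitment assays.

**Review.** Hold the crosses until the colonies behind the ranking have been genotyped. Failure on a leucine dropout does not establish that LEU2 was never rebuilt. Her leading candidates could be those whose SSA products grow worst on replicas, and a repeat screen would favor them again.

For each candidate and the wild type, she should retrieve 10–20 or more double negatives from the master plates and sequence their junctions, with parental and Leu+ controls. Complete LEU2 with the intervening segment missing identifies SSA. A failed PCR identifies nothing.

With f as the SSA fraction of those tested, SSA among survivors becomes (His− Leu+ + f × double negatives)/total. She should account for uninduced background and give binomial limits. The project shortlist should then rest on observed end-joining junctions, considered alongside survival.

Candidates yielding only SSA junctions may instead repair slowly, which qPCR time courses of cutting and product can test. Experience with this error is limited to a small sample, and her ranking can stand if the sequences support it.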